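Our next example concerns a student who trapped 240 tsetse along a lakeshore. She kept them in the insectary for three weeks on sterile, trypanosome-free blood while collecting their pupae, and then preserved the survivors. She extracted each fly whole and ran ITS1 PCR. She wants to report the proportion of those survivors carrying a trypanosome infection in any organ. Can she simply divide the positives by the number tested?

Think about when that division misleads us. A fly killed at the trap may contain parasites it has only swallowed. Preliminary evidence puts the life of that DNA at up to eight days in the abdomen, against a day in the head. For such flies we extract just the head and proboscis, which yield T. vivax, T. congolense, Sodalis and a surprising amount of T. brucei.

Her flies, however, spent three weeks on clean blood. Their last wild meal lies well outside the abdominal window, so trypanosome DNA still present points to parasites that persisted. Whole flies suit her question, and using heads would lose the midgut infections she wants to count.

So yes, she should go ahead. She confirms that the negatives amplify with a tsetse PCR, sequences a few positives, and divides the positives for each species by the number of usable extracts. She reports this with a confidence interval as infection among surviving flies, without claiming that those infections were mature.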